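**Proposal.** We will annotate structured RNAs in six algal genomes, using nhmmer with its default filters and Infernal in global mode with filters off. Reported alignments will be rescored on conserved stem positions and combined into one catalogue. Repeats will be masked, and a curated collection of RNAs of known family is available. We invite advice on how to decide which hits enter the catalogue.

**Review.** The rescoring will inherit candidates from searches with different entry requirements. A demanding first stage discards unconvincing errors and leaves the persuasive ones, so an identical final score need not reject errors equally well in both lists.

Here nhmmer supplies the screened local matches. I suspect its wrong-family hits will look better than Infernal's, in which case a shared threshold could fill out some families with spurious fragments.

Protein domain searches give grounds for checking. After fold-critical rescoring, wrong hits look more significant from HMMER3 local than from HMMER2 glocal, and HMMER3 needs a cutoff some 100 to 1,000 times tighter. Selection is only a probable contributor, so neither that direction nor that factor can be assumed for RNA.

Please determine a threshold for each program empirically. Run the curated RNAs through both complete pipelines, counting hits to unrelated families as negatives. For each program, plot the fraction of reported negatives passing against the stem score, and read off the threshold at a common target, such as 1%. Record the counts too, test errors and sensitivity on withheld families, and admit each hit under its own program's threshold.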